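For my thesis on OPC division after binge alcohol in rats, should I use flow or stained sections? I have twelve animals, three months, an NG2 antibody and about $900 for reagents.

Use stained sections. They preserve regional information and let you repeat a failed stain. Adult brain flow needs myelin removal, digestion can strip NG2, and each rat gives you one attempt.

With six rats per group, perfuse with 4% paraformaldehyde, postfix overnight, sink in 30% sucrose and cut 30 to 40 µm sections. Stain for NG2, Ki67 and Olig2 or Sox10, using different host species. The lineage marker matters because pericytes and dividing microglia can also label for NG2. Those microglia often stay branched and could inflate the alcohol group's count even without a lesion, so require the marker in every OPC you score. Two small primaries and secondaries will take most of your $900, so borrow what you can.

Spend the first two weeks piloting on spare tissue, since Ki67 retrieval can weaken NG2. If it does, try gentler heating or PDGFRα. Choose one time point, because division can differ between intoxication and withdrawal. Count blinded confocal stacks from four to six matched sections, aiming for at least 300 OPCs per rat in your main region. Report density and percentage dividing, with the rat as your n, and keep spare sections in cryoprotectant at −20 °C.

BrdU is the better label if you want to follow what the dividing cells become. I'd choose flow only if your lab already has a working adult brain protocol and location doesn't matter to your question.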